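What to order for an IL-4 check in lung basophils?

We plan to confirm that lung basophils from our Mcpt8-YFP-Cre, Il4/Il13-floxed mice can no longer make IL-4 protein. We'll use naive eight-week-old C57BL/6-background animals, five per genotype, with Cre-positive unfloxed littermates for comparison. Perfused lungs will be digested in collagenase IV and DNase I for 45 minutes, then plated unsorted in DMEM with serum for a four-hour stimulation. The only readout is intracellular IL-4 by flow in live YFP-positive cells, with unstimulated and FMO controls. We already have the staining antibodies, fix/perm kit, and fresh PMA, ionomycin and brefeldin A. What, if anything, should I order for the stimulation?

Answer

The thing that would sink this comparison is a control group that makes too little IL-4, since both genotypes would then look deleted. The usual shopping suggestions are IL-3 or anti-IgE, so the question is whether naive basophils need either. IL-3 does boost their output, but basophils already have an accessible, transcribed Il4 locus at rest, and PMA plus ionomycin drives PKC and calcium signalling directly. That also bypasses any surface receptors damaged during 45 minutes in collagenase, and four hours is too short for survival factors to matter much.

Ionomycin can underperform when the medium is short of calcium, which is a fair concern in RPMI. Standard DMEM has about 1.8 mM, roughly four times as much, so a supplement would add little. Brefeldin A won't necessarily hold back cytokine that is already stored, but it will trap the newly made IL-4 that supplies most of your signal.

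Basophils are scarce in a naive, perfused lung, so you will want to plate generously. Still, a whole lung should give you hundreds of events or more, enough to see a near-complete loss with five mice per group. Other cells in the unsorted digest may make IL-4, but their secretion is blocked too, and they fall outside your gate.

That gate is the one place where I see a real risk. YFP is a soluble protein, and it can leak out or dim during permeabilisation, particularly with transcription factor buffers. Formaldehyde-based cytokine kits usually preserve enough, but you haven't said which kind you own. Run a little spare reporter blood or spleen through it beforehand, and if the YFP population fades, add a brief fixation in 2% formaldehyde before the kit.

I would order nothing for the stimulation. Use your PMA, ionomycin and brefeldin A for the four hours as planned. I'm quite confident that the unfloxed littermates will give you a clear positive to judge the deletion against.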